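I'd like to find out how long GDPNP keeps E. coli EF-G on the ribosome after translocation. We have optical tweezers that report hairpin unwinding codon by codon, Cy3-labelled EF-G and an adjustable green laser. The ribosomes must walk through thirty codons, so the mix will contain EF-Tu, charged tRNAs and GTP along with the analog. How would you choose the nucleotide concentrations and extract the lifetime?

Notice that you'll be timing an inhibited state while its natural competitor remains in solution. A pocket that looks shut can still exchange its contents over seconds. Where departure needs hydrolysis, acquiring a cleavable nucleotide may be the quickest way out, and recapturing the uncleavable one postpones it.

Here, the GTP you supply for EF-Tu probably also rescues stalled EF-G, without the factor leaving. Any single mixture would give you a number that you could mistake for a property of the complex, and a GTP-rich one would badly understate the stall in an analog-rich one.

Raising GDPNP:GTP makes long events several times longer as well as more frequent, so measure that dependence. Hold total nucleotide at, say, 1 mM, and use 0.1, 0.33 and 0.75 mM GDPNP, plus a GTP-only control. Expect stalls from a few seconds to nearly twenty. Aim for a bleaching lifetime around three minutes, or correct for bleaching, and record for several minutes.

Keep only visits that produce a step, timing them from unwinding to departure. Fit two exponentials by maximum likelihood in each condition, never sharing the slow lifetime. An intrinsic lifetime would stay flat while the slow fraction rose. A rise in both supports exchange, and each lifetime should then be reported with its ratio.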